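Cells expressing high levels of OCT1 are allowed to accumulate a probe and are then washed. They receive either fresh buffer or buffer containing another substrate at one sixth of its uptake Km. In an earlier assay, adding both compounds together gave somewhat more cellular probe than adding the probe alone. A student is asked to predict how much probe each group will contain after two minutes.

Question 1. Does the low concentration guarantee similar retention in both groups?

No. S/(Km + S) gives about 14% occupancy, but only at the outward-facing site. The added substrate can concentrate in the cytoplasm, where it may hinder export. Scaling an assumed acceleration by 14% can therefore give both the wrong direction and the wrong size.

Question 2. What should the student predict, given that uptake was not inhibited?

The student should provisionally predict more probe in treated cells. Extra accumulation, if reproducible, is consistent with slower exit. About twice the buffer value at two minutes is a reasonable starting guess. Support for that figure is limited to one pair, and other pairs may stimulate release or have no effect.

Question 3. How should the prediction be tested?

The student should preload for an hour, wash twice, and calculate treated-to-buffer retention at 0, 0.5, 2, 5 and 10 minutes. The earliest samples verify equal loading and catch a rapidly opening gap. Parallel empty-vector cells show whether the difference depends on OCT1.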